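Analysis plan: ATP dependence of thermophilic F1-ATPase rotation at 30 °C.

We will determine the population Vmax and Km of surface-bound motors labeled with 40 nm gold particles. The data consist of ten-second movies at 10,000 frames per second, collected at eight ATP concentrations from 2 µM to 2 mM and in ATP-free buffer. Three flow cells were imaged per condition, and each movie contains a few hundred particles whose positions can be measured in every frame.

Directed rotation puts power on one side of a track's two-sided spectrum, while nonrotational noise fills both sides equally on average. We will use this asymmetry both to identify rotors and to measure them. Requiring visible circles could reject most rotors and lower Vmax despite a normal Km and a good fit. Angle tracking of noisy particles would miss turns through false center crossings.

1. We will track all particles, including controls, and remove pairs, recognized by brightness or orbit radius, and tracks that jump between particles.
2. We will compute the power spectrum of z = x + iy, labeling the motor's direction F(f) and the reverse R(f).
3. The directional score will be sum(F − R)/sum(F + R). Sums will extend from the lower of 10 Hz or 5% of the typical rotation rate to 5,000 Hz.
4. For particles that pause, we will fit a robust piecewise trend to the angle trace and retain the longest stretch above one-third of its maximum speed.
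5. The center of a Gaussian fitted to that stretch's F − R will give revolutions per second.
6. Initial acceptance will require scores of at least 0.15 overall and 0.2 while spinning, plus a Gaussian area of at least 80% of the difference spectrum's area, regardless of ring appearance.
7. We will plot score against apparent angular speed, expecting symmetry around zero in controls and a one-sided tail with ATP. Thresholds will be tightened until almost no controls pass, and mirrored thresholds will estimate false positives.
8. Mean accepted speeds will be fitted to v = Vmax[ATP]/(Km + [ATP]).
9. To test the estimator, we will compare angle and spectral speeds on clean particles, with at most 2% of points within one-third of the fitted orbit radius. To test selection, whose effect may vary between setups, we will compare spectral speeds of clean and other rotors.

This analysis assumes sustained, mainly unidirectional rotation well below 5,000 Hz. Any dwell times or substep angles will require clean angle traces.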